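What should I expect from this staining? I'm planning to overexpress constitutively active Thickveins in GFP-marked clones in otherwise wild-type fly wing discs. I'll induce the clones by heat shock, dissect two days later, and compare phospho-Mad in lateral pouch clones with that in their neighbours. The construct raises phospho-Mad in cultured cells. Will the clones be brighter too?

You're raising one receptor while its partners stay constant, and that can leave other users of those partners short. Something similar possibly explains why adding a mismatch sensor to a DNA repair mixture suppresses background synthesis by a polymerase that binds the same clamp. In wing discs, activated Baboon lowers phospho-Mad, probably by holding the co-receptor Punt while working on a different substrate, dSmad2.

For the signal to drop, though, the competitor must occupy the partner without making the product you measure. Your experiment has no such competitor. Thickveins is the receptor that normally phosphorylates Mad, and its activated form does so without waiting for ligand.

Expect bright clones against the low lateral background. Go ahead with your comparison, using GFP to outline each clone and the adjacent cells as its control.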